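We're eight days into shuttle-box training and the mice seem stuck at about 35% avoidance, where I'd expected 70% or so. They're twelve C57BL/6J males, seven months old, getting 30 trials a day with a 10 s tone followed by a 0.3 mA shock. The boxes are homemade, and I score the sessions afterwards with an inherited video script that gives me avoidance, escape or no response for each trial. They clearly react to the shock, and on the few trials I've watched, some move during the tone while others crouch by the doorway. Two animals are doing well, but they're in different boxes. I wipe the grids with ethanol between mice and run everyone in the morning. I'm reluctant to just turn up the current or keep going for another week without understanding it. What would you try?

First check that crossing during the tone actually stops the tone and cancels the shock. With homemade boxes scored afterwards, mice could be shocked despite responding correctly. Test each box in both directions with a dummy mouse. Then hand-score about 60 trials, since the script may miss slow crossings or misjudge tone onset. If you disagree with it, fix it and rescore.

If both pass, my bet is freezing, given the crouching. Plot each mouse by day, because your average may hide two learners and ten stalled animals. Freezing at tone onset followed by prompt escape means they've learned the warning, and more current could make things worse. Try 0.2 to 0.25 mA, provided escapes stay brisk, with five minutes of habituation and variable intervals of 30 to 60 s. If they approach the doorway but balk, widen it, dim both sides equally and confirm that the destination grid is never live. Let the ethanol dry fully, too.

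Mice that ignore the tone may hear it poorly, as C57BL/6J have high-frequency loss by seven months. Use about 8 kHz at 75 to 80 dB, or add a light cue.

Give the relevant change three days. If nothing improves, pilot a few mice aged two to three months to separate age from apparatus.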